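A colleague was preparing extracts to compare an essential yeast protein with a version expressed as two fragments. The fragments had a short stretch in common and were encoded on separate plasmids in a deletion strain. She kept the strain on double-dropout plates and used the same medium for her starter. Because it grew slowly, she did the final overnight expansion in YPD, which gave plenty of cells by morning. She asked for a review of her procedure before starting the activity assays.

The final overnight is the step to change. Needing both fragments does not force a cell to keep both plasmids, because recombination across the common stretch can recreate the intact gene. Such cells outgrow their sickly neighbours, and one unselected night can be enough for full-length protein to appear. Her assays would then understate the defect. The generous yield is no reassurance.

She should restart from the original stock and select for both markers from plate to harvest. For LEU2 and TRP1, that means 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan, at 30°C. The full-length control should carry both markers and receive the same medium. She should harvest in logarithmic phase and make up the yield with a larger volume.

Selection probably works by eliminating recombinants that lose a marker, although the mechanism is unconfirmed and the evidence limited. Others could persist. She should therefore immunoblot each extract beside the control, using antibodies that recognise both fragments, and reject any with a full-length band.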